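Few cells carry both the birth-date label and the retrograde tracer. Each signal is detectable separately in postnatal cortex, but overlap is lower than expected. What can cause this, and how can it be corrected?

Most often, the birth-date pulse missed the period when the traced neurons were born. BrdU or EdU is available for only a few hours, so even a well-timed pulse marks a minority. In mouse, layer 6 is born mainly around E12.5 to E13.5, layer 5 around E13.5, and upper layers around E14.5 to E16.5, though many deep callosal neurons are born at E14.5. If the labels occupy different depths, check your plug dating and shift the pulse. If they intermingle, try two or three pulses about four hours apart.

Next, the tracer may have reached too few neurons or the wrong population, which shows as sparse or patchy labeling in the birth-dated layer. Verify the injection site, use several deposits, allow three to five days for transport, and count only within the well-traced region. In neonatal mouse somatosensory cortex, small internal capsule or peduncle injections mainly label E13.5-born neurons and can miss E12.5-born ones, so check untraced cells with TLE4 rather than assuming they are intratelencephalic (IT). To label IT cells, fill the corpus callosum at P5, before their transient axons are pruned.

Combined processing can also weaken one signal. The acid used for BrdU damages some fluorophores, and EdU click chemistry can quench fluorescent proteins. Compare adjacent sections stained singly and together. If signal drops, amplify the tracer with an antibody or image it beforehand.

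Finally, scoring can miss real overlap, because a nuclear label and a cytoplasmic tracer share few pixels. Use confocal stacks and count labeled nuclei surrounded by tracer.

I'd compare the laminar distributions on existing slides first, since that costs nothing. If everything checks out, run pulses on successive days in separate litters and report the fraction of traced cells labeled at each age.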